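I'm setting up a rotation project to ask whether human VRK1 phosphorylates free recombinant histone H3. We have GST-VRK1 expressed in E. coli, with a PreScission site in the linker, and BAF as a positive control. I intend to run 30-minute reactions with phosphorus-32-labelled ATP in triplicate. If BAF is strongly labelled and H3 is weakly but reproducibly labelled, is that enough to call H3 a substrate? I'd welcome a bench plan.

No, and you should build the project around VRK1 without GST from day one. The fusion does give the pattern you describe. Once GST is removed, though, free H3 is no longer detectably radiolabelled, while BAF is labelled as before. His-tagged and FLAG-tagged VRK1 also label BAF without detectably labelling H3. Your control would show only that the enzyme is active, and your triplicates would reproduce the same dependence on the fusion preparation.

1. Split your stock. Keep one portion intact for comparison.

2. Treat the other with GST-tagged PreScission protease for 22 hours at 4 °C.

3. Pass the digest over glutathione resin, which retains free GST and the protease. Collect the unbound VRK1 and confirm cleavage on a stained gel.

4. Measure both enzymes and match their molar concentrations. Equal masses would give you more molecules of the smaller, cleaved form.

5. Set up each enzyme with BAF and each with H3, in parallel, using the same buffer and ATP mix. This comparison matters more than any number of fusion-only replicates.

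6. Stop the reactions, run them on one gel, and quantify below saturation. Check the strong BAF bands especially, because saturated bands could conceal a difference in enzyme activity.

7. Read BAF first. If its labelling has dropped, sort out the cleaved enzyme's activity before interpreting H3. If it matches, selective loss of H3 labelling shows that this signal depends on the GST preparation.

Expect two similar BAF bands and an H3 band only with the fusion. Keep your conclusion specific to this assay, since FLAG-tagged VRK1 does act weakly on a short H3 peptide when the readout is an antibody. With the expected pattern, write that GST-free VRK1 does not detectably radiolabel free H3, and use the cleaved enzyme for the rest of the rotation.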